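A reagent reports only on the compartments it can enter. Antibodies applied to intact human T cells, for example, detect less of the receptor TIM-3 as cultures age, although the total rises. Much of it is held inside, beyond their reach. Any enclosed target can be undercounted in this way.

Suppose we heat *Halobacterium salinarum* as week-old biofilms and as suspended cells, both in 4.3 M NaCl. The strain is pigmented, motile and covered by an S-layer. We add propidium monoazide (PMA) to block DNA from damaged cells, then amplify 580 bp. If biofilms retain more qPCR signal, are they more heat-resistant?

Here PMA is the excluded reagent and dead cells' DNA the enclosed target. The S-layer probably hinders entry, biofilm matrix may add to that, and salt weakens the dye throughout. Uncounted deaths could thus pass for resistance. T cells can be opened with detergent, but we must spare the membrane, whose integrity we are measuring.

1. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells intact.
2. Disaggregate the S-layer with EDTA for ten minutes, using 5 mM for suspensions and 20 mM for biofilms.
3. Treat with 50 and 100 µM PMA respectively, then illuminate.
4. Keep the long amplicon, which strong suppression also requires.
5. For both preparations, require shifts near zero in live controls and at least ten cycles in killed ones.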